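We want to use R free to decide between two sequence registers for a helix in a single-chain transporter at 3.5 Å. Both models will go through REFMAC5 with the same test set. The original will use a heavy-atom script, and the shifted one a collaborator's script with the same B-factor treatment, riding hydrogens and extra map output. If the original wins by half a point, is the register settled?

No verdict is safe until you consider how else the candidates differ. A setting that fits nothing new can look like bookkeeping, but it changes the computation, and so can handicap one contestant.

Your shifted model carries that handicap. For reasons not established, riding hydrogens typically add about half a point to R free in REFMAC5 at worse than 3 Å. That equals your supposed margin, so you could reject the correct register.

Put both through one script with MAKE HYDROGEN NO and automatic X-ray weighting. Give each 40 cycles of homologue restraints, excluding the disputed helix from them, then a separate 20 cycles with jelly-body restraints at sigma 0.01 in their place. Compare R free again, and check the difference density around the bulky side chains.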